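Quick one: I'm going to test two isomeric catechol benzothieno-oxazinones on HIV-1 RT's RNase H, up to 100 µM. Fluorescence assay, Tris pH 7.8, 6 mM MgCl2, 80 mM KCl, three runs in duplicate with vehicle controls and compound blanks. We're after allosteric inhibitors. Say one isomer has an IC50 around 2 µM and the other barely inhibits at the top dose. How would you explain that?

I'm reading fluorescence from cleaved hybrid, so anything that slows cleavage or dims the product looks like inhibition. My first thought is that catechol could sequester magnesium. But even 100 µM compound could remove under 2% of 6 mM at one-to-one binding, and 2 µM removes roughly 0.03%. Both isomers also carry the catechol, so I can dismiss depletion.

Could quenching or catechol oxidation at pH 7.8 fake it? Strong optical quenching at 2 µM is unlikely, and I'd expect either nuisance to show up in the other isomer at fifty times the dose. Isomers can differ in reactivity, but that is a less likely explanation for so large a gap.

What if there were no allosteric binding at all? A compound coordinating the active-site metals could give the same result, since that needs only a good local fit and no depletion of free magnesium.

I'd read this as real, shape-dependent inhibition: one isomer positions its catechol and fused rings for productive contacts with RT, while the other cannot, costing more than fiftyfold in potency. That fits an allosteric pocket but doesn't locate the site. To establish that, I'd test mutual exclusivity with a known active-site inhibitor and mutate the proposed pocket.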